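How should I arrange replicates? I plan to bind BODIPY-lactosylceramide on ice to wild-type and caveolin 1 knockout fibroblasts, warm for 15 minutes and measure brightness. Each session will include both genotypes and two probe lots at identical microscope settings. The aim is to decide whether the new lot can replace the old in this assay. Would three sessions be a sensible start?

Best answer: Day-to-day laser drift is the obvious concern, but both lots share every session.

A mild, short test does raise another thought, because effects that need a challenge go unseen without it. An antifungal, for instance, can fail against Cryptococcus in air yet work in tissue-level carbon dioxide. Likewise, these knockouts can look normal at 15 minutes but missort after 3 hours with 5 µM probe and a 1-hour chase. Reports conflict, so anyone studying sorting should check that in their own cells.

That misleads only if you infer normal sorting from brief uptake. You are comparing lots under exactly the conditions in which you'll use them, and whatever happens after hours of loading can't change that comparison. Start with three independent sessions, calculate the new-to-old brightness ratio within each genotype and session, and keep your 15-minute protocol.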